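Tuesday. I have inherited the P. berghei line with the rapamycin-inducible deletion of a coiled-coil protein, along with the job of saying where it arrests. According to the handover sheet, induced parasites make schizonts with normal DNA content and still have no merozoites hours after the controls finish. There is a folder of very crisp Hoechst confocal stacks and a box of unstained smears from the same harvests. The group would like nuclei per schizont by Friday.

These cells never segment, so I can't assume their last nuclear division happened. Two chromosome sets within one envelope would give two spots, however crisp the stacks are. I'll record those as Hoechst foci, stain the smears with Giemsa, and count nuclear bodies independently. For each stain, I'll compare the share of induced and control schizonts exceeding ten. If that share collapses only by Giemsa, I'll write "consistent with segregation without final division". Packed nuclei could also look fused on a smear, so anything firmer must wait for envelope imaging.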